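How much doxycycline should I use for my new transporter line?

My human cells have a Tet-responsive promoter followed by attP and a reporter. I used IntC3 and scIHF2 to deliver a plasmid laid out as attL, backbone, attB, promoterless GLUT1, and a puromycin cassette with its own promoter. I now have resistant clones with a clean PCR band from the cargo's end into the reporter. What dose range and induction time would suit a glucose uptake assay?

Check what follows your promoter before titrating. IntC3 tends to join attP to attL even when attB is available, inserting the whole plasmid. Opening your donor at attL gives promoter–attP–backbone–attB–GLUT1–marker–attL–reporter. That fits your band, but GLUT1 may not induce at any dose.

The evidence for this preference is limited, so test every route. Run promoter–backbone PCR for attL entry, promoter–GLUT1 for attB entry with or without backbone, and backbone–reporter to separate those two. Sequence the products. If the backbone intervenes, remake the line using a donor without attL.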